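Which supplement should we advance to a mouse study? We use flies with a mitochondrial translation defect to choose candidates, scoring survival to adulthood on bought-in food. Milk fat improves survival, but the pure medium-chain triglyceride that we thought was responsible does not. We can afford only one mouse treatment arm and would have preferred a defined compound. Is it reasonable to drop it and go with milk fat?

Ask your supplier whether the food contains nipagin, also sold as Tegosept or methylparaben. It can harm mitochondria, and your ranking may partly reflect which supplement the flies tolerate alongside it. A pure preparation with slight toxicity can lose all its apparent benefit while the natural source keeps working. Having preservative in every vial does not control for that interaction.

Order matched food with and without it. Give both mutants and healthy flies no supplement, the triglyceride or milk fat on each, changing nothing about dosing. Set up at least five fresh vials of 25 first instars per combination, and track microbes. The healthy flies will help reveal adverse effects.

Compute each supplement's survival gain over plain food of the same type. Then subtract the gain with nipagin from the gain without it, and calculate an interval using vials as replicates. A clearly positive value indicates masking.

If the triglyceride now rescues, rank it against milk fat on that food. Otherwise, look into purity, dose, uptake and combinations. Evidence for this effect is confined to one fly mutant, and rescue in flies does not guarantee benefit in mice.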